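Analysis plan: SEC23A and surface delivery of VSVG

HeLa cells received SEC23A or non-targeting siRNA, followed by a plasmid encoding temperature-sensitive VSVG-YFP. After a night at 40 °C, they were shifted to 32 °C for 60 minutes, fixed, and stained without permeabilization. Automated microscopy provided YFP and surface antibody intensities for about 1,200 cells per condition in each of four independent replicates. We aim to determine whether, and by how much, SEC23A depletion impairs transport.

We will divide cells into expression classes and report each separately, with high expressers as the primary comparison. Within each replicate, the 40th and 80th percentiles of control YFP intensity will define low, medium and high for both conditions. These boundaries will be fixed before any comparison.

All healthy, cargo-positive cells will be retained, including the brightest and those lacking surface stain. SEC23B probably compensates at modest loads, so an expression cap or a pooled average could conceal the defect. We anticipate roughly 30% inhibition at high load and 10% elsewhere, although evidence for these sizes is thin.

Transport will be surface intensity divided by YFP intensity, both background-corrected. For each class and replicate, R will be the knockdown median divided by the control median, and percentage inhibition will be 100 × (1 − R). Across replicates, we will test log R against zero, then log R(high) − log R(low) for load dependence.

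We will also check for detector saturation, confirm comparable expression within classes, plot transport against expression, and vary the upper boundary.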